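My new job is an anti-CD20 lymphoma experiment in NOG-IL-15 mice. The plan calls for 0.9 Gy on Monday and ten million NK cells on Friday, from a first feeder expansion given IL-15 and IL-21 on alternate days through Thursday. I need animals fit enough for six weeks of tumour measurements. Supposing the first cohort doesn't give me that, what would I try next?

I notice that the last stretch of culture is treated as mere upkeep. But cells enter a new environment in whatever condition the previous one left them. Yeast kept waiting longer in slow culture can later need more sugar just to stay alive, though nobody knows why.

My cells spend that stretch being stimulated. In irradiated hosts like ours, that can mean weight loss within a day or two and a rise in human IFN-γ, probably from lingering activation. Severity varies by donor. I might blame the radiation or cut the cell dose, and weaken the experiment needlessly.

If the failure looks like that, I'll wash the cells on Wednesday and reseed at a million per mL in RPMI with 10% serum, without cytokines. By Friday CD69 should be down, with viability and CD16 intact. Resting appears to preserve engraftment and antibody-dependent killing. I'll pilot it with daily weights and our humane endpoints. If weight still falls, I'll extend the rest to four days or change donor.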